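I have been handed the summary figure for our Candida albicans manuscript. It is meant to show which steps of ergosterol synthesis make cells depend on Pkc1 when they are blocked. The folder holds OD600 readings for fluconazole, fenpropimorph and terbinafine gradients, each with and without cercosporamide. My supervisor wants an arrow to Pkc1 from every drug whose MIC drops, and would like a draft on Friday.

A missing arrow would be a biological claim, so I need to trust the negatives. For terbinafine I can't. Cercosporamide works with the other two drugs but can miss this one, and reportedly even lets hypersensitive mutants withstand it. Genetic impairment of Pkc1 does sensitize cells to terbinafine. I could end up drawing a compound incompatibility as a branch in the pathway.

That arm needs staurosporine. I'll find the highest dose that keeps about 90% of growth, then repeat all three gradients with and without it for 48 hours at 30°C. After subtracting blanks, I'll scale each series to its own antifungal-free wells and compare MIC80 values. Agreement between inhibitors would strengthen the fluconazole and fenpropimorph arrows.

The interference is thinly documented, so I'll also search our existing readings, drug by drug, for inhibitory concentrations at which cercosporamide improved growth. A shared pathway doesn't excuse any pair from that check. Since staurosporine hits many kinases, my legend will say that attribution in our isolate awaits genetic confirmation.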